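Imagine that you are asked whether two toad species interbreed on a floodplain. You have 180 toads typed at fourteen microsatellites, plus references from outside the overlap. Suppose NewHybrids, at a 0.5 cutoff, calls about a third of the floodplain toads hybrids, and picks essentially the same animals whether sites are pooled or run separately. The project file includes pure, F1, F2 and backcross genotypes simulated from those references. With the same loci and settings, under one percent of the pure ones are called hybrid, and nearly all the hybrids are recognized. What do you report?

You report that the toads interbreed. Let's go through why, and then how to write it up.

A modest microsatellite panel can mislead you when it mislabels pure animals often enough to account for the hybrids you see, or when the calls depend on who else is in the run. Now look at what you have. Under one percent of pure genotypes are miscalled, so among 180 pure toads you would expect a couple of errors or fewer. You have about sixty calls. The panel finds hybrids when they are there, and regrouping the sites leaves the answer alone. The ordinary analysis is sound, and you can finish it with the data in hand.

First, take the pooled run, with both sets of references. For each toad, it gives you probabilities for six classes: the two pure species, F1, F2 and the two backcrosses.

Second, apply your 0.5 cutoff as it stands. That is the rule whose performance you know, so keep it.

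Third, count the floodplain hybrids and divide by the number of floodplain toads typed. Leave the references out of that denominator, because they came from elsewhere. Give a binomial confidence interval with the proportion.

Fourth, repeat that calculation for each site and put the proportions on a map, with sample sizes, so your reader can see where the hybrids live.

Fifth, write the methods. State the loci, the origin of the references, the program settings and the cutoff. Include the error and recovery rates from the project file, mention the agreement between pooled and separate runs, and supply the individual probabilities in a table.

Finally, state the conclusion directly. These two species hybridize on the floodplain, and about a third of the toads sampled there are of hybrid ancestry.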